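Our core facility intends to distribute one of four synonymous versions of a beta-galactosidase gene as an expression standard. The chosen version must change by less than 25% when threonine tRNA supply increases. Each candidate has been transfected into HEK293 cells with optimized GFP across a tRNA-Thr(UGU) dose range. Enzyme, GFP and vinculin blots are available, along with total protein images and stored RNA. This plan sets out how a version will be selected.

Selection will rest on each candidate's output relative to endogenous protein. This choice largely determines which version passes. Added tRNA-Thr(UGU) raises optimized GFP in these cells, although GFP has hardly any of the corresponding codon. A candidate that doubled alongside GFP would look perfectly stable in a ratio, while a truly constant candidate would appear to halve and be rejected.

1. Vinculin will be checked against total protein across doses. If stable, it will serve as the loading signal L. Otherwise, total protein will be used.
2. For enzyme signal E at dose d, the response will be [E(d)/L(d)] / [E(0)/L(0)], using each candidate's own baseline.
3. GFP will receive its own curve from the same equation. Unless that curve is level, enzyme/GFP will be labeled as relative responsiveness and excluded from selection.
4. Responses will be averaged across independent transfections. Since L does not capture delivery, any suspected systematic difference will prompt measurement of plasmid uptake.
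5. Cellular tRNAs will be ranked by measured abundance, and all threonine codons will be tabulated for the candidates and GFP. No version will be presumed insensitive because it was recoded.
6. Confirmatory titrations will include GFP without enzyme, to remove any influence of the candidates, and unrelated tRNAs, to establish specificity. Each will use a single tRNA gene to avoid competition.
7. Enzyme and GFP mRNAs will be measured against an endogenous transcript to obtain protein per mRNA. Polysome profiling may be added to support a translational effect.
8. A candidate will pass if the confidence interval for its step 2 response lies between 0.75 and 1.25 at every dose. The least responsive passing version will be distributed, and none will be chosen if all fail.

Knowledge of this reporter effect is confined to one tRNA and one cell line, so users with other combinations will be advised to run their own titration.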